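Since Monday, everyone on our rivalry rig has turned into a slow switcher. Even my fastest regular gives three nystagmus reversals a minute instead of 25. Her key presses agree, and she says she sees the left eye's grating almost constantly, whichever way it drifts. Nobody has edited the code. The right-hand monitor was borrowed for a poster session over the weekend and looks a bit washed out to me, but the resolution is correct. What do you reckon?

The borrowed monitor has probably come back with lower effective contrast, letting the left eye dominate.

1. Restore its picture mode, brightness, contrast and gamma, using the left monitor as a guide, and disable eco and dynamic contrast modes.
2. If it still looks washed out, check the cable and port, match the RGB range on computer and monitor, and reload its gamma table.
3. Check its position and tilt, then realign the mirrors.

Swapping the monitors is a quick test, as dominance should follow the bad screen unless the computer's output is responsible. Match mean luminance and contrast with a photometer through the mirrors, recalibrating if needed, then rerun your regular, expecting about 25 reversals a minute. Set aside the data collected since Monday.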